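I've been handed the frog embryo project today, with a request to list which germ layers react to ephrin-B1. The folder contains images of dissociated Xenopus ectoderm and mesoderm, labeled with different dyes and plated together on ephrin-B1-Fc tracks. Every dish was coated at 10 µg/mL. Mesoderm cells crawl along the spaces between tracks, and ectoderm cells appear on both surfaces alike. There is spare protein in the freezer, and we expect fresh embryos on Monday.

I can't mark ectoderm as negative yet. A coating that deflects mesoderm might be too sparse to halt ectoderm, leaving responsive cells evenly scattered. On Monday I'll coat at both 10 and 50 µg/mL, each with an equimolar Fc control and matching antibody. For each dye, I'll divide on-track density by the sum of on-track and off-track densities. If ectoderm climbs above 0.5 while controls don't, I'll record movies to see whether it actually stops. I don't know that frog cells need the extra protein, but these images can't rule it out.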